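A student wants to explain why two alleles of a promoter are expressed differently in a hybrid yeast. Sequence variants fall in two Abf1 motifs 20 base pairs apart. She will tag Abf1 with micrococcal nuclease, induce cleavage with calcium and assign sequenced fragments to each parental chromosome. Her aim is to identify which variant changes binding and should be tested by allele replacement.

**Would a shorter connection to the nuclease separate the motifs better?**

Probably not. Reach depends on the tagged terminus too. A flexible tail can mask the shortening, while a terminus held far from DNA may lose cleavage. She should keep the standard linker of about 33 residues, epitope included, and consider the opposite terminus for a different pattern. Few factors have been examined, so any shorter design needs a long-linker comparison.

**What must she establish before making the hybrid?**

She must show that the tagged parent cuts upon calcium addition. Its DNA should smear by roughly 2.5 minutes, when free nuclear nuclease has done little. For libraries, she should choose the time within 10–60 seconds giving the best signal over background at known sites.

**How does she identify the variant?**

She multiplies each base's end count by genome size per mapped fragment and subtracts similarly scaled free nuclease counts. Averaging strong, isolated motifs in matching orientation reveals one site's pattern. She compares both alleles against it and confirms by mutating each motif alone.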